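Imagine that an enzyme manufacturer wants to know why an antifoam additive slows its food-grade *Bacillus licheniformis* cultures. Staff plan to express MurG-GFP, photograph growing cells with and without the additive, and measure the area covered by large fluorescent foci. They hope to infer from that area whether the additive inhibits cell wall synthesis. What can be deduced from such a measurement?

The usual inference equates foci with inhibition, but fluorescence records only position. In *B. subtilis*, both wall-blocking vancomycin and depolarizing valinomycin create large foci, so expect ambiguity here.

MreB motion accompanies synthesis. It follows that GFP-MreB spots, imaged 30 seconds apart, coincide when synthesis stalls. Score only unclustered, membrane-bound spots, verifying arrest with vancomycin and nisin and motion with valinomycin.

Then blind-score those references for surviving small MurG foci, their loss, or cytosolic signal. If they separate, admit MurG as support. If they overlap, decide from MreB, with DiSC3(5) and MinD testing depolarization.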